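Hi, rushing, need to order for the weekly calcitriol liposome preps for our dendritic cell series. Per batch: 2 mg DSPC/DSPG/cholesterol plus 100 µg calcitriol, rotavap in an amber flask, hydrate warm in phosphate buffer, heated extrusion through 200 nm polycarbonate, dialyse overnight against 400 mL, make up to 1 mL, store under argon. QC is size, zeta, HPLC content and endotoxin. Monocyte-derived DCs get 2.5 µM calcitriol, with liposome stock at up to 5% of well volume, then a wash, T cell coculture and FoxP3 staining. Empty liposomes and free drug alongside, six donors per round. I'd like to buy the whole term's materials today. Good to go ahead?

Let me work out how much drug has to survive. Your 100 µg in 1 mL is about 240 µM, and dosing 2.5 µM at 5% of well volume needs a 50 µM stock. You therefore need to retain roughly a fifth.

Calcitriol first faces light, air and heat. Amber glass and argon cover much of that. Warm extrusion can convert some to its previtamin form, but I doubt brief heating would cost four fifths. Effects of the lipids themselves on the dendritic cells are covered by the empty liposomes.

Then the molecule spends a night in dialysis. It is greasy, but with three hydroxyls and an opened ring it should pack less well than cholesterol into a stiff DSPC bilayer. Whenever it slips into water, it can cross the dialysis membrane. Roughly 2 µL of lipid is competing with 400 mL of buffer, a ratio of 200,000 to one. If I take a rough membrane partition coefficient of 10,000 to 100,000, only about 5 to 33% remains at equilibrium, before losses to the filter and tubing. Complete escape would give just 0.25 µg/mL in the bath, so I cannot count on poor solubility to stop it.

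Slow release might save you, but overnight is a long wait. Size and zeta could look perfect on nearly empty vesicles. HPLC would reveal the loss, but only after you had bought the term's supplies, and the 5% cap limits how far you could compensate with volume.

What could you change today that would make the drug stay? Faster purification would not recover calcitriol that never entered the bilayer, so the membrane itself is the place to act. DSPC's long saturated chains pack tightly once the prep cools, and are likely to squeeze out an awkwardly shaped guest. Changing the charged lipid would leave that packing much the same. DOPC has the same headgroup, but its kinked chains stay fluid and should leave more room. Nothing in your cell assay appears to need a rigid vesicle.

I would not buy a term's DSPC. Order a little DOPC today and make one batch with it in place of DSPC. I cannot calculate the exact gain, so place the bulk order once your HPLC shows the dialysed stock comfortably above 50 µM, or about 21 µg/mL.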